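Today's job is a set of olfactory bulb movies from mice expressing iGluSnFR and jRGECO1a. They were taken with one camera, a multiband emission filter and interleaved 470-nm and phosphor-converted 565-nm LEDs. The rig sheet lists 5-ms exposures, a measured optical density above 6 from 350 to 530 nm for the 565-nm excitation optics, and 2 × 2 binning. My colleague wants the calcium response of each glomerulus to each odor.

I should compute red ΔF/F as usual and leave the optics alone. I would hesitate if this LED's secondary peak near 425 nm could reach the tissue, because it would excite iGluSnFR and the multiband filter would admit that glow into the red frames. That is when an added longpass is needed. But the measured blocking already covers violet light thoroughly.

For each glomerulus, I will subtract background from the 565-nm frames, take the pre-odor mean as F0, calculate (F − F0)/F0 and average the repeats of each odor.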